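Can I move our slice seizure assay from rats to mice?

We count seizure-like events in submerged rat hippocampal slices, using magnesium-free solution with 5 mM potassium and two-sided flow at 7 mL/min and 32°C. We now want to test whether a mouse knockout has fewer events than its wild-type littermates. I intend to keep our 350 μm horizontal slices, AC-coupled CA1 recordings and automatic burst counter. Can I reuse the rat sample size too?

Redo the plan, because changing species changes which event you get. Submerged rat slices give seizure-like events (SLEs) about 75% of the time and almost never give spreading depolarization (SD). On your rig, expect SD in about 80% of mouse slices and SLEs in only about half. Slices with SD also have roughly half as many SLEs, so a knockout that promotes SD could look protective to your counter.

1. Choose the preparation and outcomes together. Keep two-sided flow and make both events planned outcomes. Flow above only would cut SD to about 20%, but it would also leave only about a quarter of slices with SLEs. For work needing SLEs alone, rats remain the simpler choice.

2. Budget with mouse rates. Divide the number of slices you need with an event by its expected incidence. Twenty with SLEs will take about forty wild-type slices, spread across animals.

3. Move to CA3 and record for an hour. SD generally arises there and reaches CA1 only about half the time. Expect little for the first half hour.

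4. Switch to DC coupling and add transmitted-light imaging. AC coupling filters out the slow shift, and both events start with similar bursts. SLEs are trains above 1 Hz lasting around 40 seconds, with about −0.7 mV and a near-synchronous transmission increase of 2–4%. SD produces about −3 mV and a 13–18% increase propagating at 3–4 mm/min. Derive cutoffs from your recordings and report both events per slice.

5. Verify any absence. If knockouts show no SD, wild-type slices run on the same days are your positive control. With none in n slices, quote about 3/n as the 95% upper bound, noting that clustering by animal raises it.

These percentages have not been widely replicated and may vary with strain, so pilot your wild types before fixing the sample size.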